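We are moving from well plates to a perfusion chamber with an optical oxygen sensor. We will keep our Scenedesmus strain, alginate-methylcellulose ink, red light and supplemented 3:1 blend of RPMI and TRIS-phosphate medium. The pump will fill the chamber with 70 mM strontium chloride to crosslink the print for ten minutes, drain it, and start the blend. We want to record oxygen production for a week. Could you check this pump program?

Your pump switches directly from strontium to the RPMI blend. After that sequence, the print looks healthy, but the algae never grow and their photosynthesis becomes undetectable within four days.

Add a reservoir of TRIS-phosphate algal medium, made with 0.75 g/L sodium nitrate in place of ammonium chloride. As soon as the strontium drains, fill the chamber from this reservoir until the print is covered. A brief flush retains only about a fifth of normal photosynthetic yield, so program a full five-minute hold, and then start the blend.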